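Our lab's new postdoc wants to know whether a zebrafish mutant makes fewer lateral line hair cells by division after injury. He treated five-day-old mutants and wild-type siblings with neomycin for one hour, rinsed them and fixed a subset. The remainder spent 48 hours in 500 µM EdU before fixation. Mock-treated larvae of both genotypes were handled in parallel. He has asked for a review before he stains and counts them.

His design is sound. Starting EdU at washout becomes a concern when damage is prolonged, as with a day of gentamicin, because precursors probably replicate their DNA while the drug is still present. In that case, EdU belongs in the drug bath. His exposure lasted one hour, so the proliferative peak, roughly 12 to 21 hours after injury, fell well within his labeling period. He should carry on with the samples he has.

1. Stain all groups together for EdU, nuclei and a hair cell marker such as otoferlin.
2. Choose a fixed set of neuromasts and take confocal stacks through their full depth in each fish.
3. Count all hair cells and those with EdU-positive nuclei. Average the neuromasts so that each larva contributes one value per measure.
4. Use the early subset to verify that neomycin removed hair cells comparably in both genotypes. Subtract each group's early mean from its final counts to estimate how many cells were added.
5. Establish that injured wild types have more labeled hair cells than mock-treated wild types, which will have some from normal growth.
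6. Compare the genotypes on the increase in labeling over their own mock-treated controls.

He should report undamaged hair cell numbers alongside the result. Neuromasts generally return to their former size, so a mutant with smaller organs may make fewer replacements while regenerating normally for its size.

If the mutant does show a deficit, he should remember that a labeled cell must survive to be counted. A follow-up with a fixed EdU pulse, chases of one and two days, and cleaved caspase-3 staining would help distinguish reduced division from loss of new cells. That pulse can again begin at washout.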